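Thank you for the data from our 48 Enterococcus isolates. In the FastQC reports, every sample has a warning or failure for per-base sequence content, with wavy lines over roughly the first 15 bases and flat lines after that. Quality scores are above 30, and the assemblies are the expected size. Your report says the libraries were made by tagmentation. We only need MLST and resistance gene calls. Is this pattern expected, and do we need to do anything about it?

Yes, this pattern is expected for tagmentation libraries, and you don't need to do anything about it. Your data are suitable for MLST and resistance gene calling as they are.

The transposase that fragments the DNA and adds the adapters has a slight preference for certain sequences. Reads therefore start at those sites more often, which skews the base composition over roughly the first 15 positions. FastQC assumes random starting points, so it flags almost every library made this way. The bases are real, correctly read sequence from your isolates, so trimming them would only discard good data.

The flat lines afterwards, high quality scores and correct assembly sizes are all reassuring. The A and T lines should sit above G and C, because enterococci are only about 37 to 38% GC.

To get your results, I would do the following:

1. Confirm the species of each isolate, since E. faecalis and E. faecium have separate MLST schemes.
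2. Run the assemblies through the mlst tool or PubMLST, looking for exact matches at all seven loci. Some E. faecium lineages lack pstS, so its absence need not mean a poor assembly.
3. Run AMRFinderPlus with its default thresholds and the organism option set, so that it reports point mutations as well as acquired genes. ResFinder is a good alternative if you prefer a website.
4. Check any partial hit or disagreement with susceptibility results against the reads, because a gene can be split between contigs.

If linezolid resistance matters to you, also run the reads through LRE-Finder. The relevant 23S rRNA mutations often affect only some copies of the gene and can be hidden in an assembly.

When reading the results, expect some intrinsic genes, such as lsa(A) in E. faecalis and aac(6')-Ii in E. faecium. These are normal for the species and do not indicate newly acquired resistance.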